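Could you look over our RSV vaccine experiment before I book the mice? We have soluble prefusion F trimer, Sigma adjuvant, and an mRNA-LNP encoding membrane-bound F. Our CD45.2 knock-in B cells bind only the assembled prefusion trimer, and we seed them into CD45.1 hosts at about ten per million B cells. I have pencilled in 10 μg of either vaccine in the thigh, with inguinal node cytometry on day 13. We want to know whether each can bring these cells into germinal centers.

Add an intraperitoneal protein group with a spleen readout, because an empty result from the thigh would not tell you whether your protein can prime. With HIV Env apex trimer in Sigma adjuvant, a dose that recruits rare precursors intraperitoneally can do almost nothing intramuscularly. Loss of trimer structure might be responsible, although that is untested. Your epitope also depends on assembly, but the evidence covers one trimer and one adjuvant, so treat this as a pilot of both routes for F.

1. Transfer the cells 24 hours before immunizing, and verify their splenic frequency in spare recipients.
2. For each protein dose, dilute 10 μg in 100 μL of PBS, add 100 μL of adjuvant, and mix for at least 25 minutes.
3. Deliver all 200 μL intraperitoneally, entering the lower right abdomen at about 30° with a 26–27G needle.
4. Give the mRNA group 10 μg in 100 μL total across the thigh muscles, within your approved volumes.
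5. Keep intramuscular protein as a third group, with the same antigen dose and an approved volume, to reveal any route effect.
6. Take spleens from intraperitoneal mice and inguinal nodes from the others. Use day 8 for early protein priming, day 13 for the comparison, and day 42 for persistence.
7. Calculate CD45.2 cells as a percentage of germinal center B cells. Check that they bind F but not an epitope-knockout probe.
8. Before calling the protein inactive, test serum for epitope-specific IgG and examine an intraperitoneal control seeded at about 100 precursors per million. Host germinal centers are insufficient evidence, since they can form against other surfaces.

If only the intraperitoneal protein group responds, F can prime and its delivery needs work. If both protein groups respond, you also have a useful same-route comparison. Describe any advantage of mRNA as a difference between regimens, since effective dose and membrane anchoring differ too.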